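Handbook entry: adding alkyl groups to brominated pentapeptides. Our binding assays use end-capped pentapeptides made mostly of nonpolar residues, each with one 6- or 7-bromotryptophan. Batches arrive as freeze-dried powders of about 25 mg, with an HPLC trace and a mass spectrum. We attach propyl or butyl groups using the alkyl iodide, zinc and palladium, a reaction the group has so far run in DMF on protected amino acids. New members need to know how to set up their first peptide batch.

1. Check dissolution in DMF at the working concentration. Unlike protected amino acids, these peptides can dissolve poorly, stall and lose bromine. Warming and extra reagents are unreliable remedies.
2. If dissolution is poor, use anhydrous 3:2 DMF/DMSO and check again. This choice matters most. DMSO dissolves the peptide, but the coupling works better when DMF predominates. These ratios are only lightly tested, so compare 3:1 on a small scale, even if some solid remains.
3. Activate zinc in 2% aqueous HCl for four minutes to remove oxide. Wash with water, ethanol, acetone and dry ether. Vacuum-dry at 100 °C for one hour, store under argon and redry for 30 minutes before use, because water destroys organozinc reagents.
4. Degas the peptide solution with argon for 30 minutes to protect the catalyst.
5. Under argon, combine zinc (4.4 equivalents), Pd(amphos)2Cl2 (10 mol%), solvent, iodide (4 equivalents) and finally peptide. Purge for five minutes, seal and stir vigorously at 40 °C for 24–48 hours.
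6. Integrate product, bromide and debrominated peptide separately by LC-MS at 220 nm, since conversion hides bromine loss. Cool, centrifuge, purify by reversed-phase HPLC and check by NMR.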